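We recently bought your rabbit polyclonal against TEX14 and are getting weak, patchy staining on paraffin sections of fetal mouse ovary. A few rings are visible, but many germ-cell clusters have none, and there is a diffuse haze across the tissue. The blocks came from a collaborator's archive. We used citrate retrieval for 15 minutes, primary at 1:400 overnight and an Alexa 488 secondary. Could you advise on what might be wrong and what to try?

The most likely problem is insufficient retrieval of heavily fixed archival tissue, with autofluorescence adding the haze. The visible rings suggest that the antibody is recognizing its target. We suggest these changes:

- Cut fresh sections, dewax thoroughly, and compare your citrate method with Tris-EDTA, pH 9, for 20 to 30 minutes at 95 to 98 °C, cooling in the buffer.
- Switch to an Alexa 647 secondary, since fixed tissue and red blood cells fluoresce strongly in green.
- Titrate the primary at 1:100, 1:200 and 1:400 overnight at 4 °C, after an hour in 5% serum from the secondary's host species.

Include an unstained section and a no-primary control. Haze in both indicates autofluorescence, haze only with the secondary implicates that reagent, and haze only with the primary calls for more dilution and washing. Run recently fixed mouse testis alongside, as good rings there would point to the blocks.

Some clusters will lack rings even with perfect staining, because a 5 µm section misses many bridges, and bridges decline toward birth. Ask your collaborator for the fetal ages, fixative and fixation time, since Bouin's or prolonged formalin can impair immunofluorescence. Before about E14.5, many bridges may have little or no TEX14 yet, so for younger blocks, co-stain for RacGAP (RACGAP1), which labels them earlier.

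If the signal stays weak, try tyramide amplification or HRP with DAB. Should the testis also fail, please send us the lot number and images so we can investigate.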